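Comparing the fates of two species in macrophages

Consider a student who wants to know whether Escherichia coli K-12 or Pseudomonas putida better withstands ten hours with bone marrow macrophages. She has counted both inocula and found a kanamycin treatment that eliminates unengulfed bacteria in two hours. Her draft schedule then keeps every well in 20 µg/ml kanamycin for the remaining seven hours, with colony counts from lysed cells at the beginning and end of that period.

Those seven hours should be antibiotic-free. Pinocytosis carries kanamycin into macrophages, where even a dose nearly harmless in medium can reduce bacterial numbers. Because the more susceptible species loses more, identical treatment can manufacture a survival difference.

After the two-hour kill, she should wash three times, plate baseline lysates, and add medium lacking all antibiotics. Survival equals the final count divided by the baseline count. Supernatants plated after washing, midway and before harvest must contain few bacteria per well relative to lysates. Substantial regrowth calls for better killing and washing, medium changes, or a shorter incubation.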